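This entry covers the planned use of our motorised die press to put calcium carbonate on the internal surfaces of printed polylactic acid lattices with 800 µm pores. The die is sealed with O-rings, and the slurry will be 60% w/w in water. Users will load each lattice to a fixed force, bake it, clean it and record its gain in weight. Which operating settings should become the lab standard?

The standard must specify ram speed as well as force. With 400 µm polylactic acid scaffolds in moulds that release some water, this slurry is known from bench work to coat sparsely at 1–5 mm/min, even at full force. Uptake there improves until about 100 mm/min. Our wider pores and sealed die call for a short check.

1. Compress a spare lattice and select a force below yield, since anything higher deforms the part. Divide force by bore area to record nominal pressure.
2. Weigh several dry lattices and give each the same slurry volume, so that they can be compared. Scale a starting volume from 1 mL for a part 9.8 mm wide and 7 mm tall.
3. Run a spare at the highest speed, because the ram may overshoot. If it does, try a lower stop trigger first.
4. Press a few lattices each at 5, 100 and 200 mm/min, directly to the same force, so that only speed varies.
5. Unmould them with the packed powder left on as support. Heat all of them just above the polymer's melting peak, starting from 155 °C for 45 minutes. Watch the time, because an hour shrinks 400 µm pores to under 300 µm.
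6. Cool, sonicate in water for 30 minutes, and dry, so that loose powder and water are not counted as coating.
7. Divide mass gained by final mass to obtain the coating fraction. Section a lattice too, because weight does not show where the particles lie.
8. Plot the fraction against speed. Should every group be sparse, the heating is the first thing to try changing.

Adopt as the standard a speed at which the gain has levelled off.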